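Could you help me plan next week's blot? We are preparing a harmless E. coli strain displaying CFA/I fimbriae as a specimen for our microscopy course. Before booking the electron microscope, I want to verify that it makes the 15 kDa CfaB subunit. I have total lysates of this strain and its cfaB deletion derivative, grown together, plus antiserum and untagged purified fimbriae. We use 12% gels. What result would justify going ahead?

Go ahead if your band is absent from the deletion strain and level with purified fimbriae that have been added to deletion lysate. Fimbriae alone are an unreliable position marker here, because lysate can retard CfaB and make the authentic subunit look too large.

1. Adjust both lysates to equal cell equivalents.
2. Before adding sample buffer, spike an aliquot of deletion lysate with enough fimbriae to approximate the expected test signal.
3. On the first gel, place fimbriae alone, spiked deletion, test strain and untreated deletion next to one another.
4. Read the lysate shift from the first pair, then judge your strain against the spiked lane. Both may run somewhat above the pure protein.
5. Set the allowable mismatch from repeat runs. The effect has little documentation beyond one gel system, and its size is uncertain.
6. Resolve a doubtful match by adding fimbriae to the test lysate. One intensified band is reassuring, but a lasting doublet suggests altered processing or breakdown.

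Include immunogold labelling in your microscope session, since the blot cannot show that CfaB reaches the surface.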